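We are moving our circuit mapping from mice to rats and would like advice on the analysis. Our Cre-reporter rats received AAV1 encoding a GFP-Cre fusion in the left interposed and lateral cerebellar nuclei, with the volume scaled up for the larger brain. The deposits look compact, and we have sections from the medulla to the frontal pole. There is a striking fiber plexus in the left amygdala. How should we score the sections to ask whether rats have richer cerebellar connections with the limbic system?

The usual approach is to accept every brain with a compact deposit and score all its labeling as cerebellar, but the deposit does not show everywhere the virus went. It can also infect parabrachial neurons, probably by running along the superior cerebellar peduncle, which they surround. They project heavily to the ipsilateral amygdala, and a trace of Cre gives full reporter expression. Leakage appears to increase with volume, so your scaling could mimic a species difference in every rat.

Start in the pons. Track the peduncle forward and search the entire left parabrachial nucleus, out to its external lateral part, along with the adjacent cerebellar, vestibular, and cochlear nuclei.

Then make the key comparison. Parabrachial neurons receive cerebellar input, so reporter alone cannot show infection. Photograph their nuclear GFP, the deposit, and ventrolateral thalamus without changing the exposure. Cells resembling the deposit were probably infected directly, while faint ones resembling thalamus fit transsynaptic spread.

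Next, look for dense ipsilateral central and basomedial amygdala fibers, reuniens somata, and possibly suprachiasmatic somata. Drop animals with robust labeling of these pathways or substantial parabrachial infection. Log minor infection in the others and ask whether each surprising target tracks it. Treat your mice the same way.

Only then score the maps against conventional tracing. Expect mainly contralateral red nucleus, superior colliculus, zona incerta, and motor and intralaminar thalamus. Occasional cortical or striatal cells could be two synapses away, and area postrema could have received virus through the blood. Leave the amygdala unresolved unless an independent method, such as retrograde tracing from it, identifies cerebellar nuclear neurons.

For future surgery, use less virus and aim dorsally, at the cost of missing some true targets. This advice rests on sparse, qualitative mouse evidence, with no validated volume or cutoff, so let your own pontine sections show how far it applies to rats.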